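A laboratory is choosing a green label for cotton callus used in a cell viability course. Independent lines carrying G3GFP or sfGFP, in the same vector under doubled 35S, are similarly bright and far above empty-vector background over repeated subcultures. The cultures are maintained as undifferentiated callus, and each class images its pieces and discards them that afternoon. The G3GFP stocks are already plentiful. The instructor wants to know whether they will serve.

Write the measured intensity of variant v in tissue state t as I(v,t) = B(t) + S(v,t), where B is background and S is reporter signal. At fixed imaging settings, empty-vector tissue estimates B, so relative brightness is:

R(t) = [I(G3GFP,t) − B(t)] / [I(sfGFP,t) − B(t)].

Choosing a reporter from callus images assumes that R(state of use) equals R(callus).

That assumption can fail when cotton forms somatic embryos. G3GFP becomes pale while sfGFP stays bright under the same promoter, so R falls. A project that regenerates plants must therefore measure R again after differentiation.

Here, the material stays undifferentiated until it is discarded. The state of use is callus, so the required ratio is the one already measured, and it is close to one. The developmental change associated with fading never occurs, and a regeneration comparison would have no bearing on the choice.

The ordinary callus check is sufficient. Pick a vigorous, uniformly bright G3GFP line, set an exposure that avoids saturation, and supply it to the class with empty-vector callus as the negative control.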